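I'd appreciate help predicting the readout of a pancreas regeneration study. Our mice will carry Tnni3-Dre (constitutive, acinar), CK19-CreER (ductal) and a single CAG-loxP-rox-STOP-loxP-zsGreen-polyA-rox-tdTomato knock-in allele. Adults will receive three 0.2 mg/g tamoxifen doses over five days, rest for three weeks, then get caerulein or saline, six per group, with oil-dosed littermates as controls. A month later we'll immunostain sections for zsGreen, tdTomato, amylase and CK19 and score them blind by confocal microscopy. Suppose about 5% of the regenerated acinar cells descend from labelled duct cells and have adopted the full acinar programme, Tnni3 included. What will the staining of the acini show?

The outcome follows from the interleaved order of the recombination sites. In existing acinar cells, Dre recombines the two rox sites, removing the STOP, the second loxP and zsGreen. These cells express tdTomato and keep only one loxP, so Cre can do nothing further. In duct cells, tamoxifen-activated CreER recombines the two loxP sites, removing the STOP and the first rox. These cells express zsGreen, and the polyA after it keeps tdTomato silent.

Could a green duct cell also turn red once it becomes acinar and starts making Dre from Tnni3? That would need either a remaining pair of rox sites or a second, unrecombined reporter copy. The cell has just one rox left, and your mice carry a single reporter allele, so Dre has nothing to excise. The green label is permanent, and CAG keeps driving it after CK19 is switched off. Amylase and CK19 staining will therefore report the cell's present identity, while its colour reports which recombinase acted first.

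In the caerulein group given tamoxifen, about 5% of regenerated acinar cells will be zsGreen-positive and amylase-positive, but negative for tdTomato and CK19, probably as single cells or small clusters. Their share of all acinar cells will be lower to the extent that original cells survived the injury. Saline controls should have essentially no green acinar cells if conversion requires injury, and oil controls should show little or no green anywhere. Labelled ducts will remain green, CK19-positive and amylase-negative.

The injured pancreas will thus show mostly red, amylase-positive acini, with a green-only, amylase-positive minority making up about 5% of the regenerated cells, and no true double-coloured population.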